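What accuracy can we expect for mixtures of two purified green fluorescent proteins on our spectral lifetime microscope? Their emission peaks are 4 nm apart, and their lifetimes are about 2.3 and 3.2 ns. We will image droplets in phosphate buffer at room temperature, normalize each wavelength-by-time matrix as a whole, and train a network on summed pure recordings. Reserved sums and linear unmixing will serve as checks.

All your evidence passes through one assumption, that a mixture looks like its parts added together. Wherever checks share such a step, they overstate certainty. Two inhibitors can both understate a fungus's need for an enzyme, possibly because neither reaches it in sufficient amounts, and it takes a gene deletion to reveal that.

Expect excellent scores on reserved sums, then, without assuming that they apply to droplets. With similar dyes, errors below one percentage point on sums can become about ten on real mixtures, probably because the network trusts small spectral differences that don't carry over. Linear unmixing can err likewise. For your proteins this is a suspicion, with unknown size and direction.

To settle it, mix known ratios, say 10:90, 50:50 and 90:10, in the same buffer. Retrain with each channel's decay divided by its own maximum after summing, and with a fixed set of dim channels excluded. Process the droplets the same way, compare this with your original scaling, and quote the accuracy measured on those known ratios.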